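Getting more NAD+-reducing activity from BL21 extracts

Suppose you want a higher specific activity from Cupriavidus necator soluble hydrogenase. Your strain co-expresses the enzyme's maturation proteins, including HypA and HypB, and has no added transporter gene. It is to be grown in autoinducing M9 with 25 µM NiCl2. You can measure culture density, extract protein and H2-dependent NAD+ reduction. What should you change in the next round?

Adding more nickel is tempting, but it will not help this kind of culture. Even without a permease, 1 µM suffices, and 25–100 µM leaves activity unchanged or reduces it. Gains up to 100 µM are seen with the IPTG-induced regulatory hydrogenase. The best dose varies between labs for unknown reasons, so establish yours.

**Test the dose.** Grow triplicates with 0, 1, 25, 100 and 500 µM NiCl2 under your normal conditions. Compare final optical density and activity per milligram of protein.

**Improve uptake.** Co-express the nickel permease HoxN1, and expect two to three times the activity at 1 µM. Repeat the series in the new strain, because high nickel costs substantial activity once HoxN1 is present.

**If every dose performs poorly, review the procedure.** Check induction and iron, for which 100 µM ferric ammonium citrate works. Grow at 22–25°C and sample several times around 36–40 hours after inoculation. Stabilize the enzyme by lysing under argon with 50 mM succinate.

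**Set the recipe.** Adopt 1 µM unless activity climbs beyond it. In that case, take the smallest dose giving full activity and acceptable growth.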